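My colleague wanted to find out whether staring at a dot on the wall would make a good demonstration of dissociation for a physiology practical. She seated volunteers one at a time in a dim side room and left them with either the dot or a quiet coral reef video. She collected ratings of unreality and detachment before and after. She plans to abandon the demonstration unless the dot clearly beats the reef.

Her rule could discard a working demonstration. Idly watching scenery alone in the gloom is a mild induction too, producing unreality in people of average or high dissociative tendency. A tie might mean that both activities worked.

She should rerun the comparison with controls reading a neutral factual article for equally long, in the same room and light. Readers may become absorbed, so she should score absorption apart from depersonalization/derealization. Because support for reading is still slim, she should verify that their unreality ratings hold steady across trait levels before judging the dot.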